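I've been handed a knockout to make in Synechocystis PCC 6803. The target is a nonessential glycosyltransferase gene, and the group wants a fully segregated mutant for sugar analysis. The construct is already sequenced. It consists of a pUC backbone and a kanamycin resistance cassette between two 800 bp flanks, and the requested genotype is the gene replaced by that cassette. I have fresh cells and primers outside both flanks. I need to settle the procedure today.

Synechocystis keeps roughly twenty copies of its chromosome, and a finished mutant must have lost the wild-type allele from all of them. When inducible Cas9 does that work, expression has to be low before induction and ample afterwards. That is when I would choose Ptrc with its 5′ UTR, constant region and riboswitch B over a weak PconII design, and add PnrsB driving LVA-tagged MazF to remove the vector.

My construct has no nuclease, though, and the cassette is meant to stay. Nothing can cut early or cut too little. Kanamycin selection will drive segregation, and pUC does not replicate in this host, so there is no vector to cure.

I'll do an ordinary natural transformation, allow recovery without antibiotic, and select on kanamycin beside a no-DNA control. Then I'll restreak several colonies on increasing concentrations. I'll check the replacement with the outside primers and use an internal pair to look for remaining wild-type copies, with parental DNA as the positive control. Once that product is gone, I'll freeze independent clones.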